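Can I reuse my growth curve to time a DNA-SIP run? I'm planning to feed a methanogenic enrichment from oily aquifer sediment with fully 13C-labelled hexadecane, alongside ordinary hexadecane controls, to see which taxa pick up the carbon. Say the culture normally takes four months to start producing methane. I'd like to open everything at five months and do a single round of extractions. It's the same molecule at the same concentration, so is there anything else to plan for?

Labelled and unlabelled hexadecane are different reagents, and a time course on one does not establish the time course on the other. In a methanogenic oilfield consortium, a four-month wait can stretch to about six on the labelled compound, with some bottles still inactive. Nobody knows whether the isotope or the preparation is to blame. Your aquifer culture and lot may behave differently, but at five months you risk mismatched growth stages and very little heavy DNA.

Set up at least three bottles each with labelled, unlabelled and no substrate, using one inoculum. Put in extra labelled bottles and keep a few additional months free. Check every headspace for methane at intervals of one to two weeks, subtract the no-substrate values, and overlay the curves.

Open only active bottles, when their own treatment is in exponential phase. You can freeze the earlier pellets and still extract everything in one round. If the curves match, harvest on one day, and if they separate, harvest each treatment when it gets there.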